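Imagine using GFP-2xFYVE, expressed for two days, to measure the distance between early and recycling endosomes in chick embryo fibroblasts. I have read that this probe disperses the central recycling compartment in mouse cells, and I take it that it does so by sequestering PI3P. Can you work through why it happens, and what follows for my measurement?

Start by imaging whether your chick cells retain the compartment, since the distance depends on it. The reasoning runs as follows.

In Balb 3T3 cells, the probe scatters Rab11a, whereas non-binding versions do not. PI3P binding is therefore required. Selective Vps34 inhibitors also disperse the compartment, which fits sequestration, although wortmannin and LY294002 do not. Your explanation is the leading one, but a dense probe coat that deforms the membrane would also require binding, so the mutant cannot distinguish them.

Under either mechanism, distances from affected cells would describe a rearranged system. Transferrin release stays normal and dimmer cells lose central transferrin receptor too, so neither kinetics nor brightness tells you whether chick cells escape.

Hence, load labelled transferrin for 45 minutes, stain Rab11a, and score central clusters of each in confocal stacks of a few dozen expressers, including faint ones. Compare untransfected neighbours, GFP alone and double C215S. If clusters are rarer, attempt milder or briefer expression and rescore. Measure distances where the groups agree, and otherwise use EEA1 and Rab11a antibodies on probe-free cells.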